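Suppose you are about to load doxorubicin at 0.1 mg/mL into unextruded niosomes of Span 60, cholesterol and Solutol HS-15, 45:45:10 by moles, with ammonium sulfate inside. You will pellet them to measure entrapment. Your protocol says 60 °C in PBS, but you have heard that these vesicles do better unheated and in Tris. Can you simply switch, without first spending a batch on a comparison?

Take the heat away, and load for an hour at room temperature in 0.1 M Tris at pH 9. You can do that straight off, because the effect is established for this composition and drug concentration.

The 60 °C habit comes from rigid phospholipid liposomes, which generally need it. Your niosomes, hot and in PBS, will entrap only about a fifth of the drug. Change both conditions and you can expect over half. Changing the buffer alone won't do, since heating roughly halves entrapment in Tris, probably because the membrane leaks and the gradient drains away.

Now, be careful what you call that number. At room temperature, Tris gives about double the PBS figure, but around a third of the drug appears entrapped in Tris with no gradient at all. Your pellet could include bound or precipitated drug. To claim that the gradient did the work, you would need no-gradient vesicles and a vesicle-free control, with total and supernatant drug measured before and after loading. So switch today, and report the result as measured entrapment.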